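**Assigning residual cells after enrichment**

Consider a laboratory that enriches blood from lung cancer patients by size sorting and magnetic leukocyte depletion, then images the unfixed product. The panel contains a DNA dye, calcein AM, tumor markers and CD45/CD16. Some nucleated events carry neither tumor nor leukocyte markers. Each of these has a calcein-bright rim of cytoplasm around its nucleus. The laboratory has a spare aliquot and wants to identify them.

This kind of enrichment can leave a background dominated by bare nuclei, which sort with nucleated cells and lack the surface antigens needed for depletion or antibody staining. When they may be present, they need their own positive stain, concanavalin A. Here, however, every event in question has cytoplasm that retains calcein, which requires an intact plasma membrane. These are whole cells, and extending the lineage panel is the right approach.

Stain the spare aliquot with the original panel plus glycophorin A and CD41. Set aside events with tumor or leukocyte markers. Count glycophorin A-positive cells without membrane CD41 as erythroblasts. Count glycophorin A-negative cells with a continuous CD41 outline and matching brightfield morphology as megakaryocytes. Scattered CD41 spots indicate adherent platelets and should not determine identity.

Express each class per milliliter of starting blood and as a fraction of all DNA-positive, tumor-marker-negative events. Run healthy blood through the same procedure for reference. Cells that fit no class should remain unclassified, since they may include tumor cells lacking the chosen markers.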